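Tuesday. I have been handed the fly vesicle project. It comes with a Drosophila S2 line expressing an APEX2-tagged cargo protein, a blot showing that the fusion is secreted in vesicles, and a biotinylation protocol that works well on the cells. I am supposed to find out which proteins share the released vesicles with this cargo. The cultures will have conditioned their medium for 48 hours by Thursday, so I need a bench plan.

I could dose the cultures directly, but I might label only the cells, possibly because the vesicles are so dilute. Concentrating afterwards would not recover the signal. So I will take the medium off first, clear it, ultrafilter it about tenfold and precipitate the vesicles with polymer. The intact pellet gets 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, before I quench and lyse it. Support for this is qualitative and comes from human cells, so I need to see a smear exceeding that of a pellet without peroxide.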